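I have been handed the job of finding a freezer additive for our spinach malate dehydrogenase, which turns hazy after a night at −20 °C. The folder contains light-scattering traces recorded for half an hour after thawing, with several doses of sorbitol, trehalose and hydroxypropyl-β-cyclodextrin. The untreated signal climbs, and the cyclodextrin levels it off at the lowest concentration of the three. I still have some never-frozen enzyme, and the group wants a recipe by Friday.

If I simply named the cyclodextrin, I could be recommending a tube of precipitate. These recordings began after the freezing damage, and the biggest particles dominate them. Aggregates that have merely stopped growing would give me the same level line as rescued enzyme.

So I need to know how much is still dissolved. I will freeze each additive from well below 1 mM up to tens or hundreds of millimolar, far past where its trace levels off. After thawing, I will centrifuge and calculate the loss as 1 − A/A₀, with A the supernatant's protein absorbance and A₀ that of never-frozen enzyme. I should book the ultracentrifuge, since a benchtop spin may remove less.

Could the low dose be working? It does help some proteins, but others need tens of times more, so I cannot tell from the concentration. Sorbitol might even come out ahead.

I will also look for micron-sized particles at the first time point. Friday's recipe will be the dose where loss reaches zero, with folding and activity checked separately.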